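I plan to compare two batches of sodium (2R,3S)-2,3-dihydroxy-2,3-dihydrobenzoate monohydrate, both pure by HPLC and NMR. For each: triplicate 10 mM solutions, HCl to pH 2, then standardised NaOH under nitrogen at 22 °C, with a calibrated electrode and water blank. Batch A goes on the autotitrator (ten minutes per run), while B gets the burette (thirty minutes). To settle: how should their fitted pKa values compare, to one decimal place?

If this comparison misled you despite a good calibration and blank, the step to suspect would be acidification. Your purity checks precede it, and acid can dehydrate the diol to hydroxybenzoic acids. Batch B spends longer at low pH, so its fit could contain more of their contribution.

However, shifting the fitted pKa by 0.1 would take roughly a tenth or more of the sample decomposing. Dehydration proceeds through a cyclohexadienyl cation, which the electron-withdrawing carboxyl group destabilises, making this compound much less acid-sensitive than benzene or alkylbenzene dihydrodiols. At 22 °C, with only about 0.01 M free acid that is progressively neutralised, I would roughly estimate a loss of a percent or less. An extra twenty minutes should not matter, and HPLC of a finished B solution would reveal any aromatic product.

The slower run could also absorb more carbon dioxide, but under nitrogen that should be negligible against 10 mM analyte.

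Expect the two batches to give the same pKa to one decimal place, with a difference of about 0.0. Acidify each solution just before its run, and use the same fit for both, accounting for excess HCl and dilution.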